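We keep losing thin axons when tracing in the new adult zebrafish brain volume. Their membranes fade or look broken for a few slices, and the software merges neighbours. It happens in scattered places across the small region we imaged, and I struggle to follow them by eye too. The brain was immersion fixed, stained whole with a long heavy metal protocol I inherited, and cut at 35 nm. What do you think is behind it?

My best bet is marginal membrane preservation, made worse by 35 nm sampling. Fixative enters a whole adult brain slowly, and small membrane defects are enough to lose a thin axon. Before changing the preparation, inspect about twenty failures in the raw images and resliced views.

If you find real gaps in axons cut squarely across, especially near swollen mitochondria or vacuoles, suspect fixation. Open the skull immediately under fixative, using 2.5% glutaraldehyde and 2% formaldehyde in 0.1 M cacodylate, and fix overnight at 4 °C with agitation. Expose your region with a nearby cut. Fixation that preserves extracellular space also helps by separating neighbouring axons.

If the tissue looks healthy but its membranes are faint, suspect the staining. Worsening with depth suggests poor penetration, while worsening towards the surface suggests extraction during long baths, particularly ferrocyanide or heated steps. Your small volume could hide either gradient, so image the remaining block from edge to centre. For both, try 300 to 500 µm vibratome slices with the Hua protocol, starting with 2% osmium and then 2.5% ferrocyanide for 90 minutes each.

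If membranes vanish only where they lie nearly parallel to the cutting plane, the cause is geometry and your preparation may be fine. Cut at 25 to 30 nm with pixels of about 10 nm or smaller, or use FIB-SEM if the region is small enough. Failures that cluster on the same slices instead point to focus, charging or cutting.

For the existing volume, check local alignment, make the segmentation favour splits over merges, and join fragments by hand using trajectory and neighbouring profiles. Flag ambiguous continuations, since retraining cannot reliably recover what you cannot see.

Next time, stain one half of a brain the old way and the other as slices, then trace a few hundred sections from each. If both still show breaks, move to cardiac perfusion.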